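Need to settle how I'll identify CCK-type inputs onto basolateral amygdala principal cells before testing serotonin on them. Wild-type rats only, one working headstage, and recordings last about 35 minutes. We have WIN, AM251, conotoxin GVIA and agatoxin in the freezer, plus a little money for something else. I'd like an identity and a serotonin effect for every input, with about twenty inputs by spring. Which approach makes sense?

I'd use depolarization-induced suppression of inhibition (DSI) on minimally stimulated IPSCs. It needs one electrode and reverses in about a minute, leaving the input available for serotonin. AM251, both toxins and long WIN applications wash out too poorly to go first.

1. Use a high-chloride internal with 0.1 to 0.2 mM EGTA, hold at −70 mV, and block glutamate receptors with 10 µM NBQX and 50 µM D-AP5. Allow about eight minutes to settle and find an all-or-none input.
2. Stimulating every 3 to 5 seconds, run three DSI trials two minutes apart, stepping to 0 mV for 5 seconds. Set your criterion beforehand, such as 40% mean suppression.
3. Record five minutes of baseline, apply 10 µM serotonin for five, and wash for the remaining ten.

In a few cells, check that 2 µM AM251 abolishes DSI. In long recordings, finish with 1 µM conotoxin GVIA, since these inputs rely mainly on N-type channels. That's also your fallback if DSI proves unreliable, though it needs a fresh slice each time.

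Another fallback is 1 µM WIN for just 2 minutes at 10 to 12 ml/min and 32 °C. The partial dip identifies sensitive inputs and can wash out in about five minutes, probably because little drug accumulates. It's a CA1 recipe, so pilot it in amygdala and require a stable return to baseline before serotonin.

Call the inputs putative CCK/CB1, and treat DSI negatives cautiously. Budget for roughly 40 to 60 recordings. I'd spend the money on fresh serotonin, made up daily and protected from light. It can also trigger a barrage of spontaneous IPSCs, so measure evoked responses in a tight latency window.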